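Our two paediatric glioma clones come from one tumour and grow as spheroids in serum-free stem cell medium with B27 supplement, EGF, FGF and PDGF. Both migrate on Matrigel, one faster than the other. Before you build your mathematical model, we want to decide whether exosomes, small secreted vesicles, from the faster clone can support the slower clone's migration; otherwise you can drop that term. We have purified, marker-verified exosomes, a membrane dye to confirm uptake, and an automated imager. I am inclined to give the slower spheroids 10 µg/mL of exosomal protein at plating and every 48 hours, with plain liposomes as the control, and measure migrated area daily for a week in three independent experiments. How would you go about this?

The slower clone makes its own exosomes, which affects what adding more can tell us. Cells packed in a spheroid release vesicles into tiny spaces, so local concentrations may be high before we add anything. If that supply already saturates the response, another 10 µg/mL could do nothing even though the faster clone's exosomes are fully able to support migration. Liposomes would not expose this, and the dye would show only uptake. We would risk dropping a real term after three consistent negatives, so we need to lower the background and see whether donor exosomes restore movement.

Could the medium hide an effect too? EGF, FGF and PDGF all encourage motility, but the clones differ in speed despite sharing them, so they have not erased the difference we care about. Withdrawing them would also disturb survival and stem cell state, so we can leave them in.

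Growth is more troublesome. Over a week, division enlarges the covered area, and any treatment that harms cells will appear to slow migration. That matters particularly once we inhibit secretion. GW4869 blocks the neutral sphingomyelinase that drives one route of exosome formation, but its effect is partial and varies between cells, so we cannot assume a clean block.

We should therefore run this as a rescue experiment. We would pretreat slower spheroids with GW4869 or vehicle, maintain that treatment, and give each group liposomes or faster-clone exosomes at your dose and schedule, in three independent experiments. As precautions, we should first find an inhibitor dose that reduces vesicle release without reducing viable cell number, and take the first 48 hours as the main readout. I am fairly confident this is more decisive than addition alone. Rescue would justify keeping the term, in saturating form if exosomes help only inhibited spheroids. If inhibition slows migration and exosomes enter cells but help neither group, we can reasonably drop it. If neither treatment changes migration, we can omit it provisionally.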